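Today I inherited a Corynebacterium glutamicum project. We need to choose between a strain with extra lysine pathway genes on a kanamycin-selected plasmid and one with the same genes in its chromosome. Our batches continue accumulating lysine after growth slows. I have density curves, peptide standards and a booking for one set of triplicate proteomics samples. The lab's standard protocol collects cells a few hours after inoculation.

A quick result from that protocol could declare a tie between strains that differ for much of the production period. Enzyme levels can separate as growth ends, and kanamycin is no assurance that plasmid expression will last. I need my sample to include that change.

I will therefore read the onset of stationary phase from each strain's curve, harvest there before density falls, and compare pathway enzyme per microgram of soluble protein. I am borrowing this reasoning from limited evidence in clostridia, so final lysine titers will overrule the protein ranking if they disagree.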